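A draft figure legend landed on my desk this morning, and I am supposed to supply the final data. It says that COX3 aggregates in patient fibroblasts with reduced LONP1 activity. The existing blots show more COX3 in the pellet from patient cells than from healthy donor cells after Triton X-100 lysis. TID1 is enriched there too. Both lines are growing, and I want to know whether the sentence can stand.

Triton alone establishes only reduced extractability, because membrane proteins like COX3 can sediment in easily dispersed material. I'll halve fresh, concentration-matched lysates and sonicate one half before centrifugation, using eight 5-second pulses on ice. After identical cold spins at 20,000 × g for 15 minutes, I'll compare pellet/(pellet + supernatant). Precedent is sparse, so I'll confirm that patient TID1 still pellets and VDAC is extracted. The legend stands if the patient's COX3 excess resists sonication. If it disperses, I'll change the wording to detergent-insoluble but sonication-sensitive.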